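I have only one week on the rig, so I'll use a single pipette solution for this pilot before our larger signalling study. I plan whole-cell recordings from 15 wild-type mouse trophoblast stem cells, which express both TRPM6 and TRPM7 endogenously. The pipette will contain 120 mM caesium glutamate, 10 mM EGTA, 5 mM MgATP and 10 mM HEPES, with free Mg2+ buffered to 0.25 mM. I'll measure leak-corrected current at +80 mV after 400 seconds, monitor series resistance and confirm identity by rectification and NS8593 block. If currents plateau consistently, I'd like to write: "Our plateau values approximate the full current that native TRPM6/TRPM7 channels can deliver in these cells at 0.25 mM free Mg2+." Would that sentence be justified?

Let's see what could hold that plateau below the full current. Four hundred seconds should allow reasonable dialysis of a small cell, and you'll see whether the current has levelled off. Series resistance is monitored, caesium suppresses potassium currents, and rectification plus NS8593 block supports the identity. Free magnesium at 0.25 mM inhibits somewhat, but your sentence explicitly allows for that.

What it doesn't allow for is the 5 mM MgATP. Magnesium nucleotides inhibit TRPM7 in addition to the effect of free magnesium, and they do so in this millimolar range. Buffering the free ion leaves the complex there, continuously supplied by the pipette.

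Could TRPM6 rescue the claim? Channels containing both subunits may be much less sensitive to MgATP, so that could help. But expressing both proteins doesn't tell us how much of the current comes from heteromers, and any TRPM7 homomers would still be expected to be suppressed. Your identity checks wouldn't reveal this, because a partly inhibited current still rectifies and is still blocked. Fifteen consistent plateaus could just be fifteen similarly inhibited cells.

With only one solution, then, the choice is between keeping ATP and narrowing the claim, or removing it to get nearer the full current. Removal brings some risk of rundown, as PIP2 replenishment needs ATP, but you can see rundown in the time course, whereas steady inhibition would be invisible.

So the sentence isn't justified with this solution. Since capacity is what you want, I'd omit MgATP, recalculate the added magnesium to keep it at 0.25 mM free, and check each trace for decline before 400 seconds. Then report the values as "plateau TRPM6/TRPM7-like currents at 0.25 mM free Mg2+ without added nucleotide."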